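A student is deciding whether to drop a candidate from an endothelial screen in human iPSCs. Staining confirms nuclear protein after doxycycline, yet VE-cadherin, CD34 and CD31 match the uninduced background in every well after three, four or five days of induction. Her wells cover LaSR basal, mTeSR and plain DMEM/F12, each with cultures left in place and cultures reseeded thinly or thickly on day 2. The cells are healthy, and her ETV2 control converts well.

Question 1. When does a low score give a false impression of a factor?

It can mislead when it comes from a single base medium or only from unpassaged cells. SOX17 can appear almost inactive until the cells are replated sparsely, and ETV2 can appear mediocre in LaSR basal while converting most cells in plain DMEM/F12.

Question 2. Could that explain this student's result?

No. Her wells already include all three media, each with and without a day 2 passage, and none rises above background. Density and induction length also make no difference. The protein is present, and the positive control shows that the cells can convert and that the assay detects them.

Question 3. What should she do with the candidate?

She should take the negative result at face value, record the conditions and drop it from the screen. No further rescue experiment is needed for that decision. Her time is better spent confirming any hits in a second line and testing whether their derivatives function as endothelium.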